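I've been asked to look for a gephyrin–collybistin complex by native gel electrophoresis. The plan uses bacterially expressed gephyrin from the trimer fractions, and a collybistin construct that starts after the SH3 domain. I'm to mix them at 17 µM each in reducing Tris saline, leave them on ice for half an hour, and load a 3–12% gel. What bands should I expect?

Most people would worry that collybistin's SH3 domain holds it shut, but this construct doesn't have one.

What bothers me is that two selected pieces are standing in for a crowded assembly on a membrane. Adjacent molecules can contribute contacts or keep a protein in its binding shape, and taking them away makes true partners look weak. I remember that some membrane proteins capture a partner from the next cell only when another copy sits in their own membrane, so the simplest pairing always fails.

My absent helpers would be further gephyrin and lipid. I suspect that I'll see just the two starting bands, and be tempted to report no interaction. I can't be sure, since a gel may preserve complexes that a column doesn't.

For size exclusion, the answer is known. Losing SH3 doesn't suffice for a stable complex with trimers, probably because their E domains rarely dimerize. Either the higher oligomers or brain lipids allow assembly, and together they give most. I'll therefore ask for the 1.2 MDa fraction, and test both pools with and without 17 µM brain lipid in dodecyl maltoside, including each protein alone with micelles. Rescue should deplete the free collybistin band. Since the product appears larger than 5 MDa and may stay in the well, I'll also run the mixtures on Superose 6 and check the void for both proteins.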